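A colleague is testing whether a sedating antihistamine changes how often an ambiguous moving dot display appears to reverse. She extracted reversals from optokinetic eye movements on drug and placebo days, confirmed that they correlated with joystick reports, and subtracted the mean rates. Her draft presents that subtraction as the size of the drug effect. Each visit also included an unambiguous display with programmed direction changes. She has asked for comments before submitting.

An eye-derived rate is built from genuine reversals, some of which get missed, and artifacts mistaken for reversals. If misses are proportional and artifacts steady, low rates are pushed up and high rates pulled down. Correlation cannot reveal this, so the draft may well understate the drug effect.

She should plot eye-derived rate against joystick rate for each treatment and add the identity line. The fitted slope, h, estimates the share detected, and the intercept, f, estimates artifacts per minute. The programmed changes provide a necessary check, since imprecise reporting also flattens slopes.

With matching coefficients, the effect is her subtraction divided by h. A slope of 0.75, for illustration, would mean she had lost a quarter of it. However, drowsiness can alter blinking and tracking, which could bias the effect in either direction. If errors differ between days, she should convert each treatment's rates using its own (rate − f)/h.

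I would request raw and corrected effects, with participants bootstrapped through both stages. Evidence for this distortion is limited, so her own calibration should decide.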